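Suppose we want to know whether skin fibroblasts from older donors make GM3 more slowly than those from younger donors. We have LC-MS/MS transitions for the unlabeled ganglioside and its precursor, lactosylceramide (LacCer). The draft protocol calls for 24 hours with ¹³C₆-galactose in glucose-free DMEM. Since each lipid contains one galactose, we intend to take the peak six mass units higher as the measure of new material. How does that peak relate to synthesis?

The glucose-free medium stands out, because it can change how much lipid is made. Let S be the newly made amount, and let a and b be the labeled fractions of UDP-galactose and UDP-glucose. Assuming independent incorporation and ignoring turnover gives these amounts:

- M+6 = S[a(1 − b) + b(1 − a)]
- M+12 = Sab
- Total labeled = S(a + b − ab)

Dilution reasoning treats S as fixed. Yet fibroblasts use galactose poorly as fuel, so withdrawing glucose may shrink S more than it raises enrichment. This untested explanation fits the much poorer labeling reported for both low-glucose and glucose-free media. Therefore, give unstarved cells 2.5 mM tracer in 25 mM glucose.

Reading only M+6 assumes that b is zero, but epimerization connects the two pools. Expect M+12 to exceed twice M+6 even in high glucose. Sum the singly charged signals at +6.02 and +12.04.

With a and b unmeasured, this sum gives relative incorporation. Because the medium evidence is merely qualitative, check labeled amount and fraction after 24 hours at 0, 5 and 25 mM glucose, keeping tracer constant.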